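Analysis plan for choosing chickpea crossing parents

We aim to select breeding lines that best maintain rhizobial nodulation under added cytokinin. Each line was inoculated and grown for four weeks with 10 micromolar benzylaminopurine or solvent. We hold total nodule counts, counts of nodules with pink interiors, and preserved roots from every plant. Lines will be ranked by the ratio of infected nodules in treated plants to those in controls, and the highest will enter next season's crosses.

Base the ranking on stained sections, including sections of pink structures. Cytokinin can induce chickpea pseudonodules that lack rhizobia but have pink centres and peripheral vasculature at maturity. Ranking by colour could therefore select parents that merely produce many pseudonodules.

We will randomly sample each plant's structures, section them centrally and stain with 0.05% toluidine blue, pH 4.4. Infection requires large central cells with dark purple contents. Each plant's total, multiplied by its own infected fraction, will enter the ratio. Evidence across cultivars is thin, so every line needs uninoculated, hormone-treated references.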